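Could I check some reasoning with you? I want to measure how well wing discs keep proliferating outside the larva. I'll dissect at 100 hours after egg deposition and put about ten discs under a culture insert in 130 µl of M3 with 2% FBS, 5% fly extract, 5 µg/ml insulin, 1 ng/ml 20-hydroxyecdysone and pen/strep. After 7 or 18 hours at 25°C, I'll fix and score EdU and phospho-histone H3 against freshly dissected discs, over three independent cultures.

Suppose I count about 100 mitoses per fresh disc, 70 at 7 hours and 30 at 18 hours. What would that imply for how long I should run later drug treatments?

A disc cell goes from circulating haemolymph and larval oxygen delivery, through several minutes of dissection, into still medium with fixed hormone levels. It may pause briefly, then continue cycling while its growth signals adjust. The question is whether it is still doing so when a drug's effect is measured.

One concern is that 130 µl becomes exhausted or fouled. Ten discs amount to very roughly 0.1 µl of tissue, about a thousandth of the medium volume, so bulk nutrient depletion or waste accumulation is unlikely within seven hours. Local oxygen shortage under the insert or inadequate hormonal support is more plausible. Either could help explain the decline, but neither would change the usable window measured under these same conditions.

A second concern is that phospho-histone H3 records cells occupying mitosis, so a stressed cell that lingers there is counted as readily as one dividing normally. Mitosis would have to lengthen substantially for 70 counts to conceal a near halt. It normally lasts only tens of minutes, so these are unlikely to be divisions left over from dissection, although some cells will have completed S phase in the larva. A short terminal EdU pulse addresses this directly: substantial labelling at seven hours would show that cells are still replicating DNA too.

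The counts imply that discs retain about 70% of their mitotic activity at seven hours and only 30% at eighteen. Provided EdU broadly agrees, drug treatments should end within about seven hours of dissection, with four to six hours a sensible choice for fast-acting compounds. Each needs a vehicle control cultured for the same time, since comparison with fresh discs would attribute the culture decline to the drug. Eighteen-hour treatments would test largely slowed tissue and should wait for improved culture conditions.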